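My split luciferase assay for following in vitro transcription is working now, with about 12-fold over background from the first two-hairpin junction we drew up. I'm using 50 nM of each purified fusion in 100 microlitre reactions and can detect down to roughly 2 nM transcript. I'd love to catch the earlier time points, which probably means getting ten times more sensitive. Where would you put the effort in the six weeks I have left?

I'd put it into lowering background, then tuning the junction. At 50 nM each and 2 nM transcript, nearly all your fusion is unbound and free to complement by itself. That background scales roughly with the product of the two concentrations, while specific signal should fall more slowly until you approach the hairpin binding constants.

Spend the first week on a grid of 2, 5, 15 and 50 nM of each protein against 0, 0.2 and 2 nM RNA in complete transcription buffer. Use low-binding white plates and 0.1 mg/mL RNase-free BSA to limit adsorption. Choose the condition with the most net signal relative to the blank's standard deviation. If counts get low, integrate for 2 to 5 seconds.

Order junction variants now, since a rigid tag can point the luciferase halves apart despite flexible protein linkers. Try both hairpin orders and about six spacers spanning 20 nucleotides, starting short. In a self-pairing spacer, a half turn is roughly 8 to 11 added nucleotides, though the best length needs testing.

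In weeks two and three, compare these at matched RNA concentrations, titrate substrate and, if the blank stays high, remove aggregates by size exclusion. Then, if needed, order a template with three or four copies of your best junction, which might give another two- to fourfold. I'd skip new protein fusions, which could eat all six weeks.

Also spike finished RNA into the mix and time the rise, because dilute proteins assemble more slowly and that lag could hide your early points. If it does, stop timed aliquots with EDTA and let them equilibrate with the sensor, alongside identically treated standards. Keep the last two weeks for replicate time courses.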